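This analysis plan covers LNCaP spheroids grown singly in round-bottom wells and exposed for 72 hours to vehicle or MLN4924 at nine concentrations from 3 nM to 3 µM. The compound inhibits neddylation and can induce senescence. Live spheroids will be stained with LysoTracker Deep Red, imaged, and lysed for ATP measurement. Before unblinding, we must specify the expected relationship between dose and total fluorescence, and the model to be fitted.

We will analyze total fluorescence as viability and expect it to decline alongside ATP. No senescence peak is predicted, because the dye labels living outer layers, and the smaller size of arrested spheroids outweighs their slight brightening. Vehicle-normalized totals will be fitted with a descending sigmoid, or two downward steps if arrest and killing separate. In sensitive cells, the midpoint may lie below 100 nM, severalfold below overt death. Because supporting evidence is narrow, we will check that the fluorescence and ATP EC50 values agree within about twofold.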